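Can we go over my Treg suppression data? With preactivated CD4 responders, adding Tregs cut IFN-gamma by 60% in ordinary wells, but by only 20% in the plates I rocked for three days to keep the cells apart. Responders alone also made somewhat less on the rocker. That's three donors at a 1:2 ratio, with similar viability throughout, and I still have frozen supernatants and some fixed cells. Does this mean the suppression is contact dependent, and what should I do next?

Not yet. The result fits a need for proximity, but rocking also disperses local cytokines, weakening IL-2 competition and short-range soluble suppression. It can lower CD25 and ICAM-1 on preactivated CD4 cells too, even with added IL-2, so your responders may have been less activated, which fits their lower IFN-gamma alone. That varies between systems, so check it in yours. Rocking may also reduce Treg activation, and it doesn't guarantee that cells stay apart.

I'd proceed in this order:

1. Calculate suppression for each donor against responders alone under the same condition, and check that all three agree.
2. Measure IL-2 in the supernatants. Depletion by Tregs in stationary wells but not rocked ones would favor competition, although reduced production looks the same and day 3 levels may be low.
3. Stain the fixed cells for FOXP3, CD25, ICAM-1, CTLA-4 and Ki-67, if your clones tolerate fixation. In responders alone, lower median CD25 and ICAM-1 after rocking would mean that activation changed along with contact. Lower activation in rocked Tregs would suggest poorer stimulation, but activated responders also express FOXP3, so label them with a tracking dye next time.
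4. Run a stationary 0.4 µm transwell experiment with both compartments stimulated. Compare responders alone, mixed cells, separated cells, and Tregs plus responders above with responders below. Include extra responders in place of Tregs to control for crowding.

Suppression across the membrane shows that contact is unnecessary, whereas its loss shows only that closeness matters. In that case, test added IL-2 (100 IU/mL) and IL-10 or TGF-beta blockade in mixed wells, plus CTLA-4 blockade if antigen-presenting cells are present. For now, report that suppression is reduced by rocking, which may reflect motion, contact and activation state together.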